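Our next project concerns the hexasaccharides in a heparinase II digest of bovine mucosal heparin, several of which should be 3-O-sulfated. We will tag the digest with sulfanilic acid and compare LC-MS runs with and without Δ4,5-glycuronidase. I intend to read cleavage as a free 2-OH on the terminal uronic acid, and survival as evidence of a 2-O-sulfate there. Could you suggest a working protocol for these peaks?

Your approach suits these peaks. The place where it breaks down is the 3-O-sulfated tetrasaccharides of such digests, which frequently stay intact despite a free terminal 2-OH and have to be assigned with Δ4,5 2-O-sulfatase. You are studying tagged hexasaccharides. That frequent unexpected resistance does not extend to them, and glycuronidase remains a useful probe of their terminal residue.

Split the tagged digest into matched portions. Give one 20 milliunits of glycuronidase and the other buffer alone, and let both stand for 24 hours at room temperature. Run them consecutively on the same LC-MS method. The disappearance of the digest's own ΔIIs-IIsglu is a convenient sign that the enzyme is working.

Next, follow each hexasaccharide by its extracted ion trace. A cleaved one will give way to a tagged pentasaccharide that is 158 Da lighter and has the same sulfate count. Assign those a free terminal 2-OH, and take the persistence of the other hexasaccharides as evidence of terminal 2-O-sulfation, just as you proposed.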